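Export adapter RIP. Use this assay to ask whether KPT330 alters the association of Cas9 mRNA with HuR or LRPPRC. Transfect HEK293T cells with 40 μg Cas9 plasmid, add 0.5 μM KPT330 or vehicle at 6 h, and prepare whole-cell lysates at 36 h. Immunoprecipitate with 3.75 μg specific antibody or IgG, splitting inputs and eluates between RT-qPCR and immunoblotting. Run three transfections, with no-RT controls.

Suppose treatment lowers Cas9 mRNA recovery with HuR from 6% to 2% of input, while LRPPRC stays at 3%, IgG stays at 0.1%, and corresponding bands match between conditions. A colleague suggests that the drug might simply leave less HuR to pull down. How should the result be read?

Let's start with the colleague's idea, since less HuR on the beads would indeed bring down less RNA. To take us from 6% to 2% on its own, it would require roughly a threefold loss of captured HuR. We have blotted both inputs and eluates, and the bands match. An unsaturated blot could hide a modest difference, but hardly the loss of two thirds of the protein, so that explanation fails.

Next we ask what RIP normally takes for granted. It was built around endogenous transcripts, with only a few DNA copies per cell, so the qPCR signal can be assumed to come from RNA. Our cells carry abundant plasmid with the same sequence as the message, and extra DNA in the treated input could depress apparent recovery. But it would have to triple the input signal, which the no-RT controls would reveal, and it would drag down LRPPRC recovery too. That stays at 3%.

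The method also assumes that complexes in the lysate reflect those in the cell. An abundant transfected message can exchange partners after lysis, so we shouldn't treat 6% as literal occupancy in living cells. Still, both arms are handled alike, and mixing would more likely blur a difference than create a threefold one for just one protein. Using whole-cell lysate also means we sample nuclear and cytoplasmic RNA together, so nuclear retention doesn't simply remove the message from our sample.

We therefore read this as KPT330 reducing the association of Cas9 mRNA with HuR about threefold, with no detectable change for LRPPRC. The remaining HuR signal is twenty times IgG, so association is reduced but persists, and the matching bands show that a shortage of HuR isn't the cause. The assay leaves open whether the drug changes binding itself or how often HuR and the message meet.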